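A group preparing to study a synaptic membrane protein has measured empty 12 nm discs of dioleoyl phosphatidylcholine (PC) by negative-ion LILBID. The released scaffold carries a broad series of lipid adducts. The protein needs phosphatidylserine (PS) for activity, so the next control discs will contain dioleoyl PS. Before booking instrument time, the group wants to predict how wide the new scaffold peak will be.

Most people would first predict a wider peak, reasoning that PS forms salt bridges and hydrogen bonds that strengthen as water leaves.

Question 1. Is that prediction sound?

No. With dioleoyl chains, PS, PC and phosphatidylglycerol (PG) leave nearly equal numbers of lipids, so the width should barely change. The scaffold lies mainly against the tails, although this explanation remains untested.

Question 2. How can the group check?

They should confirm homogeneity by size exclusion and run both preparations in 50 mM ammonium acetate near pH 7, at the same disrupting energy. With full widths at half maximum in daltons, the count is (adducted monomer width − bare scaffold width) / lipid mass. A gap of one or two means little unless it survives replication.

Question 3. What could narrow the peak?

Dimyristoyl PG nearly halves retention, unlike dimyristoyl PC, but it may not support this protein's activity. A smaller scaffold would let them keep PS, though its benefit is known only for dimyristoyl lipids and needs checking. Specific PS sites on the protein itself may behave differently.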